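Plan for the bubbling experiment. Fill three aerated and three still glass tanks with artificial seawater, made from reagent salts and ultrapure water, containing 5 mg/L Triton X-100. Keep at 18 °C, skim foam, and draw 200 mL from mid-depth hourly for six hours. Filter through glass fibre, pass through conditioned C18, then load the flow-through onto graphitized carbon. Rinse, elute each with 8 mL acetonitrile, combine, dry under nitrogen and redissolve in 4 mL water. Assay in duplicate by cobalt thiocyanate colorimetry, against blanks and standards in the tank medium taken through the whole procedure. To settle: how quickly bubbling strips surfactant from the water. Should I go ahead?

Each starting sample contains 1 mg of Triton X-100, giving 250 mg/L after concentration into 4 mL. That should suit cobalt thiocyanate colorimetry, although the method becomes marginal at roughly a tenth of that amount. One milligram is well within ordinary cartridge capacity, rinsing removes salt, and standards taken through the whole procedure should account for filter losses and incomplete elution. The still tanks cover adsorption to glass and slow degradation. Seven samples remove 1.4 L, which is tolerable in tanks holding tens of litres.

The main uncertainty is whether removal takes hours at all. At about 8 micromolar, Triton is well below its micelle concentration but adsorbs strongly to air-water surfaces, at roughly 1 mg per square metre. Tank size and airflow are unstated, so take 20 L and 1 L/min as an illustration. Bubbles 2 mm across would create about 3 square metres of surface per minute. If they approach that loading during their rise, they could carry up to roughly 3 mg per minute from an inventory of only 100 mg, and skimming would prevent much of it from returning.

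The half-life could then be around half an hour, and shorter with finer bubbles or a smaller tank. The signal would approach the assay's limit by the second sample after bubbling begins, leaving most of the series uninformative. Coarse bubbles, incomplete loading or foam drainage could instead stretch removal over several hours, so the hourly schedule cannot be assumed either to work or to fail.

I would go ahead with one change: run a single aerated tank first at the intended airflow, sampling at 0, 5, 10, 20, 40, 60 and 120 minutes, and use it to place several of the main experiment's samples within the first two half-lives. I am fairly confident in the analytical method, but there is a substantial risk that hourly sampling would miss most of the decline.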